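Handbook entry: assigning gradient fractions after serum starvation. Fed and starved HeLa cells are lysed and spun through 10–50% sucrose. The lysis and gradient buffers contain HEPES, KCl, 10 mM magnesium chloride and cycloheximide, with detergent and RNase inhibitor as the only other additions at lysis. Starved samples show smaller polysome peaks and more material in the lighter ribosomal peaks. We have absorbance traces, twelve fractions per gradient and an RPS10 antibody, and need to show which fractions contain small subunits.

The usual first choice is to blot for RPS10 and align it with the trace, and that is correct here. This marker becomes unreliable when ribosomes are dissociated with excess EDTA, which at about 30 mM appears to strip RPS10 from human small subunits. These buffers contain magnesium and no chelator. The polysomes shrank because initiation slowed in the living cells, so proceed normally.

1. Label the 40S, 60S, 80S and polysome regions on each trace, because positions vary slightly between tubes.
2. Load the same proportion of every fraction beside an input lane, so that band intensities reflect the distribution along the gradient.
3. Probe for RPS10 and keep exposures below saturation, since a strong 80S band is otherwise underestimated.
4. Read the signal as small subunits, whether free, in 80S ribosomes or in polysomes, because RPS10 stays attached in this buffer.
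5. Express each band as a share of its gradient's total, so that unequal amounts of lysate do not distort the comparison of fed and starved cells.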